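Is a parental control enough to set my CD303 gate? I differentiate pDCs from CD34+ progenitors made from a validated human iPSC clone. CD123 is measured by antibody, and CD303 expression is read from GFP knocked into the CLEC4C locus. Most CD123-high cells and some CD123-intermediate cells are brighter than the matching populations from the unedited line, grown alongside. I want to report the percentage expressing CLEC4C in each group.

Yes, that control is appropriate. CD123-intermediate cells in these cultures can look falsely positive when CD303 is detected with an antibody, which they probably capture through CD64. That is when human IgG plus an Fc blocker is worth testing. Your signal is GFP made inside the cell, so antibody capture cannot produce it. Compensate as usual, gate live single cells and set each group's GFP threshold on the corresponding parental population to account for autofluorescence. Then report the percentage of CLEC4C reporter-positive cells in each group.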